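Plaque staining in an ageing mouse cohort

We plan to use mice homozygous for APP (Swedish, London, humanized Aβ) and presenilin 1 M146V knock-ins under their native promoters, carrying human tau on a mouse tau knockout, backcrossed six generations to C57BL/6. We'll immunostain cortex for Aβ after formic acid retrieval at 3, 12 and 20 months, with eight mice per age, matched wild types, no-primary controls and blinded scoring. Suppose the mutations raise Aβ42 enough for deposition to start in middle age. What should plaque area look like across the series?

Let's start with what drives the curve. The Swedish mutation increases β-secretase cleavage, while the London and presenilin mutations shift production towards Aβ42. We have humanized Aβ, which aggregates more readily than the mouse version, and we're assuming that deposition begins in middle age. Once seeds form, existing plaques grow and new ones appear, so the covered area should accumulate with time.

Could native expression leave us with too little to see? These mice don't overexpress APP, so we shouldn't expect the heavy burden of an aggressive transgenic line. That matters most at 12 months, which sits close to onset. But to flatten the whole series, deposition would have to stay undetectable for many months after it began, and that is unlikely with immunostaining after formic acid retrieval, which reveals diffuse as well as compact deposits.

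We might also wonder whether the antibody will pick up APP inside neurons. Some Aβ antibodies do, and a no-primary control won't reveal that. Wild types may not reveal it either if the antibody is specific for the human sequence. Still, APP is at native levels, cellular staining looks different from extracellular plaques, and our 3-month mutants show us that background. It shouldn't imitate a substantial rise with age.

As for the tau replacement and the remaining mixed background, they could shift the timing or the amount somewhat. Neither removes the source of Aβ42, and both are shared across our mutant age groups, so we have no good reason to expect them to erase the trend.

So we should draw a line at essentially zero at 3 months, with sparse and variable deposits at 12 months, perhaps none in some animals, and a clearly greater plaque area at 20 months. The final burden may still be modest. Wild types should remain essentially free of plaques throughout, and no-primary sections should show no plaque staining.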